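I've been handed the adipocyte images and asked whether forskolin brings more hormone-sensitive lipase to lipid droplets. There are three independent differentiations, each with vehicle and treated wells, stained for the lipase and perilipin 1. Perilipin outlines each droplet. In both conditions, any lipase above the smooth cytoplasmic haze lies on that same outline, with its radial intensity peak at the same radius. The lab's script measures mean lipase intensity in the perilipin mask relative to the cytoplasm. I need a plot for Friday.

My first question is whether the mask covers the place where the lipase ends up. If it collected in separate dots next to the droplets, as a protein carried on vesicles might, the script could miss the change. Those dots could even raise a local cytoplasmic reference enough to lower the ratio. I would then have to measure how close they were to the droplets.

But the lipase and perilipin peak at the same radius, with or without forskolin, and the remaining signal is smooth. The recruited protein is in the pixels that the script measures. I can use it as it is.

I'll subtract background, segment the perilipin outlines with one threshold rule, and divide mean lipase intensity in those outlines by the mean in droplet-free cytoplasm for each cell. Then I'll average by condition within each differentiation and plot the three pairs of means. If the ratio rises consistently with forskolin, I'll report increased recruitment to the droplet surface.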